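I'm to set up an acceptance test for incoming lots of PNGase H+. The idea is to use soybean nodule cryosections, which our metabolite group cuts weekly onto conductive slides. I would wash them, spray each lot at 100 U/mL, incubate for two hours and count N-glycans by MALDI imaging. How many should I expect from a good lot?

This test borrows material prepared for a different kind of molecule. A preparation that suits an immediate measurement needn't keep a target in place through washing, or leave it open to digestion. If the target is unavailable, good and bad reagents give the same blank.

My count could therefore be zero with a perfectly good lot, and I'd send it back. Unfixed nodule sections can fail that completely, probably because their glycoproteins wash out or their glycans stay inaccessible after drying. The evidence is thin and not every lab agrees, so I need to check with enzyme that we already trust.

The test material should be formalin-fixed, paraffin-embedded nodules, from which I'd hope for roughly 20–30 compositions on a very high-resolution instrument. I'll fix a batch in 10% formalin for 24 hours, embed it and cut 7 µm sections. After 30 minutes of steaming in citraconic buffer near pH 3, the slides will be dried with no water exchange, to keep the acidity this enzyme needs. I'll run the trusted lot on both preparations before setting any pass mark.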